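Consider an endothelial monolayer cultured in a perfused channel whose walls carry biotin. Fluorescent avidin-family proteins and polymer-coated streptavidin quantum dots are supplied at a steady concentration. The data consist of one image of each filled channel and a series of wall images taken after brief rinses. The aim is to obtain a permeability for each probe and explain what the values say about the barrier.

Let a segment have volume V, wall area A and tracer concentration C. If fluorescence is k per unit amount, the filled lumen gives I₀ = kCV. An unsaturated coating traps arrivals and keeps the free concentration beneath the cells near zero. With no fluid crossing the wall, captured signal grows as dI/dt = kPAC. Eliminating kC yields P = (dI/dt)(V/A)/I₀.

Parallel pathways add, so P = fPⱼ + (1 − f)P꜀. Here f is the small fraction of surface occupied by junctions, and Pⱼ and P꜀ are the local permeabilities of junctions and cell bodies. Ordering probes by size assumes that the first term dominates for all of them. That works for the proteins. The dots seem to use the second, with its much greater area, and can show around fourfold the resting permeability of albumin-sized avidin despite intact junctions.

Consequently, overlay deposits on cell outlines before comparing sizes. Border lines and corner spots suggest the first term, and diffuse signal suggests the second. Because intracellular dots also contribute to I, report apparent permeability pending a biotin-free control. Other coatings may behave differently.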